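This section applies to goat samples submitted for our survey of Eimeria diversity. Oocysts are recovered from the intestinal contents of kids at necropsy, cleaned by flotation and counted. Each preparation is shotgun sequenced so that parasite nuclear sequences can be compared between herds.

1. Agitate cleaned oocysts in 2% potassium dichromate at about 21°C. Immediate extraction can yield almost no parasite reads.
2. Continue for about five weeks without freezing. Coverage can rise dozens of times, mostly well after sporulation, probably because foreign DNA decays. Organellar reads remain minor.
3. Measure parasite nuclear copies per nanogram weekly by qPCR, because this timing rests on limited evidence from a chicken species.
4. Once values plateau, wash, bead-beat and extract, since further waiting should add little.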